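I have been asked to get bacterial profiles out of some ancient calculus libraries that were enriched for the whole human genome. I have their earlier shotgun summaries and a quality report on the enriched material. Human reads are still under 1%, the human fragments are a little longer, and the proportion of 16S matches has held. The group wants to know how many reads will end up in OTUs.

None of those reassuring figures lets me reuse the shotgun yield, because capture can still halve the share of 16S matches that get assigned. I'll forecast each library as its captured 16S count × its shotgun assignment rate × 0.5, and plan on twice the sequencing if duplication allows.

That factor is thinly supported, so I'll check it by putting several libraries' pre-capture and post-capture reads through one pipeline. I expect the surviving reads to give similar phylum proportions, which I can confirm at equal assigned depth.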